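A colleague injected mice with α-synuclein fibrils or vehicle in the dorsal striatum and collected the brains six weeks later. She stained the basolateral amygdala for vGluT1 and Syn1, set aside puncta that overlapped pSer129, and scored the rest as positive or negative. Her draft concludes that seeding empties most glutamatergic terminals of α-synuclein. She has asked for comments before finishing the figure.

A terminal scores positive when enough Syn1 reaches residues 91–99 to lift its signal over a cutoff. It can turn negative through partial protein loss or, plausibly, because aggregation obscures that site. Removing pSer129-positive puncta does not settle which occurred, so "empties" is premature.

The essential revision is a C-terminal stain, such as Syn9027. She should label adjacent series from all mice with vGluT1 plus either antibody, keeping pSer129 on a separate series. She should select terminals by vGluT1 alone, check their density, and average background-subtracted intensities per mouse. Each antibody needs a fixed cutoff from its own negative control, and the two should give comparable positive fractions in vehicle mice.

The figure should begin with 100 × (1 − seeded mean / vehicle mean) for both antibodies, followed by positive fractions at several cutoffs. If both intensities fall while most terminals retain C-terminal labeling, she should conclude that the terminals are partly depleted. The additional Syn1 negatives would be consistent with masking, although affinity and thresholds remain possible explanations.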